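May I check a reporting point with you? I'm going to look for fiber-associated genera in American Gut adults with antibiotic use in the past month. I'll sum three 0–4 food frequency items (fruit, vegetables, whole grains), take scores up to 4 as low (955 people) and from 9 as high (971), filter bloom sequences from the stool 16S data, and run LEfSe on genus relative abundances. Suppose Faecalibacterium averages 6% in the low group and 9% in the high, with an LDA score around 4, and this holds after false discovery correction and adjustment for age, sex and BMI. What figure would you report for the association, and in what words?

I'd first consider whether the cutoffs could manufacture the association. Fixed in advance, they can't systematically produce a difference if abundance is unrelated to the score. Dropping scores of 5 to 8 does give a larger contrast than a split down the middle, so your figure belongs to these two groups and isn't a per-point effect.

Next is what else differs between the groups, and whether measurement errors cancel. Extraction and primer biases should act similarly in both, largely preserving the ratio even if the percentages depend on the method. Shipping blooms might not cancel, but you've filtered them, and residual growth would need to take up about an extra third of the low group's reads to turn 9% into 6%. That is implausible.

Antibiotic type and timing needn't cancel either, since Faecalibacterium is sensitive to many courses. However, even if a recent course eliminated it, the low group would need about a third more of its members wiped out to explain the gap. With everyone exposed within the month, so large an imbalance is unlikely. Other dietary habits will accompany your score, so the wording should name what you measured.

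I'd report 3 percentage points, or 1.5-fold, with a confidence interval: "Among adults reporting antibiotics in the past month, mean Faecalibacterium relative abundance was 9% with high versus 6% with low reported fruit, vegetable and whole-grain intake (scores 9–12 versus 0–4). The association persisted after false discovery correction and adjustment for age, sex and BMI." Give the adjusted estimate alongside, and treat the LDA score as a ranking statistic.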